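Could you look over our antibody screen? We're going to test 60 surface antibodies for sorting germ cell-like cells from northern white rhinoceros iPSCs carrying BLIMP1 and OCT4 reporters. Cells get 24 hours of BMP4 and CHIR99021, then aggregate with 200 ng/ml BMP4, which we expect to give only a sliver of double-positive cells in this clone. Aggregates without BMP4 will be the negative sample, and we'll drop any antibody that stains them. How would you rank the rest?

Change the negative sample before ranking anything. After your preinduction, extra BMP4 can reduce germ cell induction, so BMP4-free aggregates may be rich in your target cells, and you could reject your best antibodies.

Run one preinduced batch at zero, intermediate and 200 ng/ml aggregate BMP4. Gate BLIMP1 using undifferentiated cells and OCT4 using reporter-free cells. Compare day 4 percentages and yields, confirm the winner with SOX17, TFAP2C and OCT4 staining, and repeat it. Screen in that condition, ranking antibodies by how cleanly they separate double-positive cells from the others in the same sample.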